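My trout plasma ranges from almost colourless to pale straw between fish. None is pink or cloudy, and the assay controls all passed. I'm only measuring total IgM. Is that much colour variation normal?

Yes, almost colourless to pale straw is normal for trout plasma. The differences mostly reflect dietary pigments such as carotenoids, along with how recently each fish fed, its sex and its stage of maturity.

That amount of colour won't affect a total IgM ELISA, because the plasma is heavily diluted and then washed away before you read the plate. The usual visible warning signs are pink or red from haemolysis and milkiness from lipid, and you have neither. With your controls passing too, there is no reason to exclude or repeat any samples, or to add a colour correction.

Go ahead and use the results, provided the duplicates agree and the readings fall within the standard curve. IgM can differ several-fold between healthy fish, so a wide spread wouldn't be surprising either. If you have plasma left, keep it in small aliquots, ideally at −80 °C, as IgM tolerates repeated thawing poorly.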